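Until its chemistry is stopped, a stored sample can go on trading its original contents for their products. In mouse blood kept on ice, plasma arginine can fall steeply within hours while ornithine rises, probably through the enzyme arginase. The analysis then describes the tube better than the animal.

Slower changes need no enzyme. During weeks of crystallisation from ethanol and water, a trifluoromethyl group, ordinarily very stable, can become a carboxylic acid. The crystals may look excellent even though they contain a different compound.

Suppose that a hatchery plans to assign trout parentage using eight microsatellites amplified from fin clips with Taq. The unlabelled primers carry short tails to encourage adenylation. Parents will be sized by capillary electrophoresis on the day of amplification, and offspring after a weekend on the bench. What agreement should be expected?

Only the offspring's products have time to react further. Their A-tailed fragments stand where arginine did, with Taq as the enzyme, so they may read long and exclude true parents. Like a handsome crystal, a clean peak could conceal complete conversion.

In susceptible human STR assays, Taq probably adds a second untemplated base, even at 4°C, and adenylation tails can induce this. For these trout primers it remains a suspicion. Size a few products immediately, then rerun untreated and promptly frozen portions after a weekend. A peak one base longer, growing only in untreated portions, would support it. Meanwhile, put all waiting plates at −20°C directly after cycling.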